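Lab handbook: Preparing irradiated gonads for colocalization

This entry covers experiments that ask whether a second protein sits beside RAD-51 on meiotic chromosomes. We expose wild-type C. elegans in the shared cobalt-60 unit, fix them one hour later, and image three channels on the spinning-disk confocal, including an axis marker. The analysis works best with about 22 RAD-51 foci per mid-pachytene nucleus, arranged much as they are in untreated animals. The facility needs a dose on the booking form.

1. Estimate the dose in Gy as (target foci − 5) / 0.7, which is about 24 Gy here. Each Gy adds roughly 0.7 foci, for totals near 12 at 10 Gy and 25 at 30 Gy. Do not extrapolate far beyond that range. The standard 2 to 2.3 breaks per Gy would suggest only 10 Gy, but that yield derives from crossover markers and mammalian cells and overpredicts induced foci about threefold.

2. Book a pilot at 0, 10, 20, 30 and 45 Gy. The formula reflects one laboratory's cesium source and imaging, and other labs report mixed results, so it needs checking on our equipment.

3. Irradiate 22 to 24 hours after L4 and fix one hour later. Timing matters because foci form and disappear as repair proceeds.

4. Score at least six gonads per dose across two biological replicates. Stay in mid-pachytene, since premeiotic and late pachytene nuclei give lower counts. Omit apoptotic nuclei, whose heavy staining distorts the mean.

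5. Count in deconvolved three-dimensional stacks taken at 0.2 micrometer steps. Divide the length of any track by the mean single-focus diameter so that merged foci are included.

6. Trace the axes and split each into thirds. Normally about 80% of foci occupy the outer thirds, against 67% for an even spread. Prefer 30 Gy or less, because this bias is essentially gone at 60 Gy and above.

7. Interpolate the working dose from your counts, then confirm it in an independent batch to show that it is reproducible. Repeat the calibration for a new recovery time, imaging method, tagged strain or mutant, since each can change the yield.

8. Record results as foci. Their shortfall from predicted breaks is unexplained, so they cannot be reported as break counts, and the shortfall alone does not mean that staining failed.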